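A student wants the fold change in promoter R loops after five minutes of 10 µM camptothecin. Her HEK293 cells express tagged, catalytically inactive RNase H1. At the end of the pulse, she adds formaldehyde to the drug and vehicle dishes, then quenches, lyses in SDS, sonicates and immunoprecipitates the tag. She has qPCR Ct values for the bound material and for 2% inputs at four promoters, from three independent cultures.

A hybrid assay reports only the signal that survives sample preparation. Write the measurement as S = k × H × f, where H is the cellular hybrid level, f is the surviving fraction and k is capture efficiency. With equal k, it follows that

S(drug)/S(vehicle) = [H(drug)/H(vehicle)] × [f(drug)/f(vehicle)].

The measured ratio is therefore right when the two fractions match. They can differ when unfixed, camptothecin-treated cells go directly into SDS for DNA-RNA immunoprecipitation. Denaturing trapped topoisomerase I leaves nicks that probably let hybrids unwind, lowering f(drug). Such experiments call for about 15 drug-free minutes of resealing before lysis.

This student, however, added formaldehyde first. Her signal comes from RNase H1 crosslinked to chromatin before any detergent arrived, so it does not depend on hybrids surviving extraction. The last factor drops out, and a recovery period would only move her measurement away from the intended time.

She should proceed normally. Assuming doubling in each cycle, percent input = 2 × 2^(Ct input − Ct bound). She then divides drug by vehicle for each promoter and culture, and averages the log ratios across cultures.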